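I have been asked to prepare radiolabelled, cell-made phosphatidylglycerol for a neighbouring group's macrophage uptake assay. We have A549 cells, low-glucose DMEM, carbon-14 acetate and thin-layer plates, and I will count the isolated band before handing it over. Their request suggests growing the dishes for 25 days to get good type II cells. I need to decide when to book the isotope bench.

I will label early, adding 0.5 µCi/mL acetate in serum-free medium on day 2 and extracting the cells on day 4. Phosphatidylglycerol synthesis dwindles as unsplit A549 cultures age, leaving almost nothing to label by day 25. Such dishes look mature because they stop growing and store fat, but their metabolism is failing and many cells are dying.

The early advantage is per unit biomass, and young dishes hold fewer cells. I will therefore also label over days 5 to 7 and compare total band counts before scaling up.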